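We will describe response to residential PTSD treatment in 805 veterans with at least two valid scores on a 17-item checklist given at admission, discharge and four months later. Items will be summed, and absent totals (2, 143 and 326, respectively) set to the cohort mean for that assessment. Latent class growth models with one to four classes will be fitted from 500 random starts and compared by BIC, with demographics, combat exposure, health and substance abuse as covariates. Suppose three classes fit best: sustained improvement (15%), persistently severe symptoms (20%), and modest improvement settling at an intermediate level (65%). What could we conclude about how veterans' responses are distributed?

If these classes proved wrong despite good convergence and a clear BIC winner, where would I look? The 500 starts protect against a poor local optimum, and BIC compares models of the supplied numbers. Neither can tell whether those numbers were measured, which takes me back to filling absent totals with the cohort mean.

That step gives 18% of veterans an identical discharge score and 40% an identical follow-up score. Since everyone has at least two valid scores, the gaps belong to different people, so 471 veterans, or 59%, have an artificial point in their trajectory. Someone who is severely ill at admission and discharge and then lost to follow-up appears to improve to the average. A strong responder who is lost appears to relapse to that same value.

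Is that enough to change the classes? A spike of 326 identical scores shrinks the variance and is just the sort of concentration a mixture model will build a class around. That class would seem to settle at an intermediate level, exactly as the largest one does. It holds about 523 people, so veterans with invented follow-up scores could make up as much as 62% of it. Real intermediate responders may well exist, but I cannot separate them from the artifact in this output, and the covariates cannot restore the lost variation.

I could not conclude that responses divide 15%, 20% and 65%, or even that there are three types. Most likely the middle class is inflated, or possibly created, by mean substitution, at the expense of the other two. I would restore the missing values and refit by full-information maximum likelihood, choosing the class number afresh, and tabulate the original classes against missingness. Because dropout may depend on unobserved symptoms, I would also check how the proportions move if missing veterans scored several points worse than predicted.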